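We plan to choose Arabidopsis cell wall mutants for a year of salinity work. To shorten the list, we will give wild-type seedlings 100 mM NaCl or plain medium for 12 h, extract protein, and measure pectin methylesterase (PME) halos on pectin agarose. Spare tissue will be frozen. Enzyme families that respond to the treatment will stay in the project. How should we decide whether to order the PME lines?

The usual screen drops PME if the halos match, but it measures only extractable activity. That stays level under this treatment, even though soluble pectin gives stronger de-esterification signals.

1. Load 5 µg of one untreated extract on gels supplemented with water or 100 mM NaCl. Added salt strongly raises measured activity, which a single gel recipe cannot reveal.
2. Match buffer volumes and include boiled extract on both, to control for buffer effects and non-enzymatic staining. Incubate overnight at 37°C, stain and compare areas.
3. Prepare alcohol-insoluble residue from both sets of frozen tissue, because halos cannot tell you what happened to the wall. Boil 2–3 mg twice, for 1 h in 250 µL water each time, and pool each sample's supernatants.
4. Dot-blot 5 µg sugar beside positive controls de-esterified in Na₂CO₃ at pH 11. Probe with 2F4, supplying the calcium it needs, and confirm with LM18.

A stronger signal could reflect stimulation of existing enzyme or easier extraction of already de-esterified pectin. If you see one, PME remains a candidate, so order the lines.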